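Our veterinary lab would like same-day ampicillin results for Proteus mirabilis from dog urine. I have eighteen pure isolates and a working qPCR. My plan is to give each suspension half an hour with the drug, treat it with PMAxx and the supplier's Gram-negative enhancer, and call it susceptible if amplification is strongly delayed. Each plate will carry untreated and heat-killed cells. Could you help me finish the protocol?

The usual approach is to add enhancer throughout and trust those two controls, but it can make resistant cells look susceptible. PMAxx reports permeability, which need not mean death. In ampicillin-exposed E. coli, dye plus enhancer can silence even resistant cells, while drug-free controls behave perfectly. The evidence is thin and does not cover Proteus, so check it directly.

1. Take known resistant and susceptible Proteus, each with and without ampicillin. As provisional settings, use 10^7 CFU/mL and 16 µg/mL for 30 minutes at 37°C.
2. Split each into no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Allow 10 minutes in darkness, then illuminate for 10 minutes on ice. Include heat-killed and no-template controls.
3. Calculate ΔCt = Ct with dye − Ct without dye. Keep the condition where exposed resistant cells resemble live cells and susceptible cells give larger values.

Run both exposed strains every time, recording "indeterminate" if either fails. Calls remain presumptive until validated against broth microdilution. Repeat the selection for any new drug, since tetracycline in E. coli can require the enhancer.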